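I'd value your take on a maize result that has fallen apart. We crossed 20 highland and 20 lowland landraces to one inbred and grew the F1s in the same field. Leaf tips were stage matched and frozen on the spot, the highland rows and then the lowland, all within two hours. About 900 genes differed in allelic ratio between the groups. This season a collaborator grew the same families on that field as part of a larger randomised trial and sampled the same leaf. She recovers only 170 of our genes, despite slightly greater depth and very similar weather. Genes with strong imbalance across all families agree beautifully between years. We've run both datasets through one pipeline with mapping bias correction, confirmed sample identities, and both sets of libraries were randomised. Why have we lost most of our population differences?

My best bet is that many of the original differences were time-of-day effects. You sampled highland before lowland, and two hours is plenty for light, temperature and the clock to change leaf expression. Alleles can respond differently to those changes, so even their ratio shifts, potentially at hundreds of genes. Separate rows also confounded origin with field position. Your collaborator's randomised trial would have broken both links, provided she sampled in plot order, while strong, constitutive imbalance would replicate regardless.

To check, plot the lost genes' first-year ratios against sampling order within each group. A drift that continues across the highland to lowland boundary, especially with enrichment for diurnal genes, supports timing, though row order may be inseparable from a soil gradient. A flat trend doesn't rule it out. If she recorded sampling times, test those genes against time and position in her data, where neither should track origin.

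Some loss is also expected because borderline hits rarely pass a threshold twice. Plot the effect sizes between years. Modest shrinkage along a diagonal suggests limited power, while a collapse to zero suggests confounding.

I'd treat her dataset as primary and the 170 as your best-supported set. Report the first year as confounded, since adjusting for order is unreliable when the groups never overlap in time. Next time, plant adjacent highland and lowland pairs in randomised blocks and interleave their collection, even with enough people to finish quickly. Log each freezing time, and model block, team and order within team alongside origin. Sampling a few families at both ends of the original window would test timing directly.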